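Today's reading keeps returning to one idea: when there's only so much to go round, adding claimants shortchanges someone.

In mass spectrometry, each spectrum is awarded to one candidate peptide. Padding the candidate list with unreliable predictions lets false sequences of identical mass beat real ones, so a bigger search finds fewer correct answers.

On agar, a fungus makes pigment in response to a distant bacterium, but scarcely does so when crowded. Possibly the inducing chemical is spread over too many cells, so more fungus yields less visible colour.

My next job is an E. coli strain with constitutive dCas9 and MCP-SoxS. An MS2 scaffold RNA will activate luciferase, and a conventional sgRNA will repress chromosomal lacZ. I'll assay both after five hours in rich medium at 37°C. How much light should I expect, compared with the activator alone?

I too am adding a claimant to a fixed pool, which tends to cost the weaker one. My dCas9 is the spectrum or inducer, and the sgRNA may win it. I could get much less light and falsely link lacZ to luciferase.

Plain sgRNA can largely suppress activation even when it targets nothing, apparently through better dCas9 capture. Some labs' mixed circuits work, so I need to check mine. I'll move the lacZ spacer onto the same MS2 scaffold, targeting downstream of the promoter, where it represses despite recruiting SoxS. Then I'll confirm repression and try targetless guides on both scaffolds. The matched one should leave the light unchanged.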